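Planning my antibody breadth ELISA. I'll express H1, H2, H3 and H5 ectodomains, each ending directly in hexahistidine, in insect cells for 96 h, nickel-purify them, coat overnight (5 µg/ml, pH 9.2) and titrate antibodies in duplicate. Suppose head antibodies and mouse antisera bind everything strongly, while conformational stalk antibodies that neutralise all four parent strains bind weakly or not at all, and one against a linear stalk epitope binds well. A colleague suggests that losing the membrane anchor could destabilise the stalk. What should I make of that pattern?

These stalk antibodies neutralise all four parent strains, so I know their epitopes exist on the native proteins. Failure across all four recombinant antigens points to something the preparations share. Strong head and antiserum binding shows that protein is on the plate, but heads can fold independently and antisera mostly recognise them. The linear-epitope antibody shows that the stalk sequence is present and accessible, without showing that it is folded.

That makes my colleague's suggestion persuasive. The membrane anchor helps hold haemagglutinin's three subunits together, and my constructs replace it with only a histidine tag. Such ectodomains tend to form monomers or loose, irregular oligomers, and the stalk depends on trimer contacts far more than the head does. The effect could readily be large enough to abolish conformational binding.

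Could coating at pH 9.2 be responsible instead? Alkaline adsorption may distort some molecules, but it would have to destroy nearly all the stalk epitopes on four subtypes, and stabilised trimers generally tolerate carbonate coating. I'd rank it well below the construct, and check it by capturing the proteins through their tags at neutral pH.

I'd read the pattern as a non-native stalk in my antigens, and draw no conclusion of narrow antibody breadth from it. I'd remake the constructs with a T4 foldon or trimeric GCN4 zipper between the ectodomain and the tag, confirm trimers by size exclusion, and titrate old and new proteins side by side, with cell-surface full-length haemagglutinin as the native reference. I expect conformational stalk binding to return while head binding changes little.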